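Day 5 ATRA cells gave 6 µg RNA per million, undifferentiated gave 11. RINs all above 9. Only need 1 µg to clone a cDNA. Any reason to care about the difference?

No, not for cloning. Cells differentiating in ATRA leave the cell cycle, shrink and make fewer ribosomes. Since most total RNA is ribosomal, a roughly twofold drop per cell is expected. With RINs above 9, you have plenty of good material.

Choose whichever prep expresses your gene better, so day 5 for a gene induced by differentiation, and undifferentiated for one that switches off. If you don't know, reverse transcribe 1 µg of each with oligo(dT) and use 1 to 2 µL in a 50 µL PCR with a proofreading polymerase.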